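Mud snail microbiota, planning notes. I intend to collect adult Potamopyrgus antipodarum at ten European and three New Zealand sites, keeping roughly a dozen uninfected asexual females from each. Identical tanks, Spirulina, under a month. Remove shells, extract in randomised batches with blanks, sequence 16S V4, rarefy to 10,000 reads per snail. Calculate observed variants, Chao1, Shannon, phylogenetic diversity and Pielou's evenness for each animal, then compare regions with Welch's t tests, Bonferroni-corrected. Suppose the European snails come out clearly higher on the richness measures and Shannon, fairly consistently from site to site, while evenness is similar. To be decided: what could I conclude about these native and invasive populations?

Snails from one site share an environment and often a clone, so the regional comparison really rests on ten sites against three. Welch's tests on individuals will overstate precision, and Bonferroni correction does not repair that. To overturn the pattern, however, one or two unusual sites would have to drive it, which the consistency between sites argues against. Site means or a mixed model will give more appropriate uncertainty.

Captivity could also alter the communities. Less than a month on Spirulina should clear much transient gut content without erasing all bacteria acquired in the field. Shared conditions would tend to narrow regional differences, so they are unlikely to create this one, provided transport and holding times are broadly comparable.

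Contamination or unequal sequencing could inflate richness, but would have to favour European samples systematically. Randomised extraction, blanks and rarefaction make that unlikely.

The supported conclusion is that asexual, uninfected females from these invasive European populations carry richer bacterial communities per snail than those from the sampled native populations, even after a short period in common conditions. With similar evenness, the higher Shannon index mainly reflects more variants, so these measures describe largely the same finding. There is no sign of a net loss of bacterial diversity in the invaded range. The design cannot show that richness aided invasion, or separate source habitat from host lineage, since Europe holds few clones. Three sites also represent New Zealand only narrowly.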